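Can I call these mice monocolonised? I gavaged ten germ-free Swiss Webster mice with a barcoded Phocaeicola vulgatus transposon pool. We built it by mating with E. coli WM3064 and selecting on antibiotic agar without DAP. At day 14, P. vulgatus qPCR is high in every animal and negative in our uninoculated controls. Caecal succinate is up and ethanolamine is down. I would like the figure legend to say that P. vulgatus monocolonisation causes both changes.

A species-specific qPCR tells you nothing about organisms its primers do not recognise, and clean controls tell you nothing about what was in the gavage. The organism to look for is WM3064. It carries the transposon, usually resists the antibiotic and can sometimes survive without added DAP. How often this happens is unknown, but E. coli could affect both your metabolites.

Spread the outgrown inoculum on plates with and without DAP, and incubate aerobically so that P. vulgatus cannot grow. Colonies only with DAP point to the donor. Colonies without it suggest escape from auxotrophy or another contaminant.

Then, regardless of the plates, submit caecal DNA for shotgun taxonomic profiling, or at least run E. coli qPCR. Include uninoculated mice, extraction blanks and a sample spiked with WM3064. Follow up positives with donor-specific markers and culture.

If you detect only P. vulgatus, say "monocolonised" and give the detection limit. If you find the donor, give both loads and describe a mixed exposure. If testing is impossible, write "mice given the library" and say that donor carryover was not excluded.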